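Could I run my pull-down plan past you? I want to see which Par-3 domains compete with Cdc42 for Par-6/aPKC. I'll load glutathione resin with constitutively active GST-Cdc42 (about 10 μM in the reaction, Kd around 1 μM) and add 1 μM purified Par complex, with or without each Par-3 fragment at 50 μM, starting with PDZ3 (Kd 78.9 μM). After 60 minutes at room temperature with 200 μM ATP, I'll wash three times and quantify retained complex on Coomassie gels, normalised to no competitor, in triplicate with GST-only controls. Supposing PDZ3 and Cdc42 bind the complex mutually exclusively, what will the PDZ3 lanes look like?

Let's compare how hard each ligand pulls on the complex, which depends on its concentration divided by its Kd. For Cdc42 that is about 10/1 = 10, whereas for PDZ3 it is only 50/78.9 = 0.63. So PDZ3 raises the apparent Kd for Cdc42 from 1 μM to about 1.6 μM, which is still well below the 10 μM on your resin.

Allowing for the Cdc42 used up by binding, about 90% of the complex is bound without competitor and about 85% with it. Washing may lower both, but that gap is within ordinary pull-down and Coomassie scatter, even in triplicate.

Halving the binding would take roughly 800 μM PDZ3. A more practical option is to lower Cdc42 to about 1 μM, use less complex with a more sensitive readout, and titrate PDZ3 up to several hundred micromolar.

As planned, the PDZ3 lanes will look essentially like the no-competitor lanes, at roughly 94% of their intensity, even though binding is mutually exclusive. You couldn't take that as evidence that PDZ3 doesn't compete.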